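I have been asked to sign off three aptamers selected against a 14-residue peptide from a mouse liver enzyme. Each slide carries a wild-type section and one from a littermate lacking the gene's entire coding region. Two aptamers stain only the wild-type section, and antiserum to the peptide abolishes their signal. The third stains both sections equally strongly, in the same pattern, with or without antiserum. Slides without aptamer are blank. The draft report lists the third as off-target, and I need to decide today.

Would I be rejecting a good aptamer? That can happen when the only evidence against it is a failed antiserum block. A peptide of this length can contain two epitopes, and antibodies may crowd onto one while an aptamer binds the other. In that situation I would measure binding to antibody-captured peptide and try competing away the staining with soluble protein before judging.

That explanation needs the target to be in the tissue, though. The littermate has no coding region, so it makes no enzyme, nor any shortened product carrying the peptide. There is no uncovered stretch of target for the third aptamer to find, yet that section stains just as strongly and in the same places. The blank slides tell me that the detection reagents alone are not responsible.

The ordinary reading is therefore right, and this staining comes from something else. Even if the aptamer bound captured peptide on beads, it would still be unsuitable for staining liver under these conditions. I will approve the off-target label, drop the third aptamer and take the other two forward.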